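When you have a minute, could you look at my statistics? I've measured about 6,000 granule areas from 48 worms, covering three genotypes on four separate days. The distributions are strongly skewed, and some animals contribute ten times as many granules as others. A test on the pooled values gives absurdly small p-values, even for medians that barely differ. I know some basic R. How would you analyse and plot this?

Treat the worm as your unit of analysis. Granules within an animal aren't independent, so pooling them inflates your sample size and lets granule-rich worms dominate.

I'd log the areas to handle the skew, average them within each worm, and analyse those 48 values with day as a block:

```r
library(dplyr); library(emmeans)
w <- d |> group_by(genotype, day, worm) |>
  summarise(y = mean(log(area)), .groups = "drop")
fit <- lm(y ~ genotype + factor(day), data = w)
summary(pairs(emmeans(fit, "genotype")), infer = TRUE)
```

This gives Tukey-adjusted comparisons. Exponentiate the differences and confidence limits to report fold changes in geometric mean area, and check the residuals with `plot(fit)`. Genotypes need to have been imaged on shared days, or you can't separate the two effects.

If some worms have only a handful of granules, a mixed model weights them better. With lmerTest and unique worm IDs, use `lmer(log(area) ~ genotype + factor(day) + (1|worm), data = d)`. If each genotype came from one plate per day, or the effect varies between days, add `(1|day:genotype)`, or simply analyse the twelve genotype-by-day means.

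For the figure, make a SuperPlot on a log axis, with one small dot per worm, coloured by day, and larger symbols for day means. Plot granule number per imaged area too, since that tenfold spread could hold a phenotype of its own.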